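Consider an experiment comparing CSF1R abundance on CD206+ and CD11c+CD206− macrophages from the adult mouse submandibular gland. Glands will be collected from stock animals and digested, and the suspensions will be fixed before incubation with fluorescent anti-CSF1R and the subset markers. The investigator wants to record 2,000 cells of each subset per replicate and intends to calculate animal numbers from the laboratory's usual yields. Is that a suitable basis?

Yes, the usual yields apply. They become unreliable when anti-CSF1R is given to living mice. A brief course then removes much of this gland's CD11c+CD206− population, and because laboratories obtain different results for CD206+ cells, both subsets must be counted in a pilot against isotype controls before animal numbers are set.

Here the antibody first meets the cells after fixation. It acts as a stain and cannot deplete either subset, so there is no treatment loss to allow for.

Take the routine number of analysable cells per mouse for each subset, using records from the same digestion and fixation procedure. Multiply the required 2,000 cells by an ordinary handling margin, such as 1.5, divide by each yield and round up. The larger answer, probably that for the rarer CD206+ cells, gives the mice per replicate.

Titrate the antibody on fixed cells and include a fluorescence-minus-one control, as for any new stain. Then book the animals on the existing yields and run the comparison.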